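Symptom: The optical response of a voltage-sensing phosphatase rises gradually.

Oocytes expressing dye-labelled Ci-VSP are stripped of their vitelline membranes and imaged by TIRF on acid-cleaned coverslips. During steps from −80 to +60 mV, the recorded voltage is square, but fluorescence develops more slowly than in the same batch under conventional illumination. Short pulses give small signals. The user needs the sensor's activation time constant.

Such traces arise when membrane seals against glass and must charge through a thin, resistive film of saline. Lift it onto a hydrated, ion-conducting cushion within TIRF range, since albumin blocking adds too little height. Treat clean coverslips for 30 minutes with 750 kDa polyethylenimine, about 8.6 mg/mL in saline, then rinse well and leave them covered with saline. Do not let its cationic nature deter you. The resulting speed is not guaranteed, so confirm that di-8-ANEPPS on the underside responds several times faster than the sensor.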